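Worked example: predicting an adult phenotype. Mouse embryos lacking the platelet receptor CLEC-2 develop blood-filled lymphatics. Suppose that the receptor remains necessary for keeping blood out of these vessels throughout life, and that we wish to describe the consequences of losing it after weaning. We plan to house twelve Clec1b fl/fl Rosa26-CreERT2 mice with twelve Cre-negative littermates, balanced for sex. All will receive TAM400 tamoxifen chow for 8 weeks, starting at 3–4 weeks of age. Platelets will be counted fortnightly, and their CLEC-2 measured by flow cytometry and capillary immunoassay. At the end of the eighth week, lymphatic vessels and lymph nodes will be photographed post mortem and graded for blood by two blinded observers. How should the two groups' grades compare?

The prediction depends on whether deletion removes enough CLEC-2 for long enough. Mouse platelets survive about five days, so once megakaryocytes and their precursors have recombined, receptor-bearing platelets are quickly replaced. Allowing roughly two to four weeks for induction and turnover leaves a month or more for blood to accumulate.

Incomplete deletion is the main risk, since a minority of normal platelets might preserve separation. However, continuous tamoxifen repeatedly exposes cells that initially escape, and Rosa26-CreERT2 generally works well in marrow. Early chow aversion is more likely to delay deletion than prevent it. Flow cytometry would reveal a positive subpopulation, and the immunoassay would show substantial residual protein.

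Cre activation can also injure marrow, an effect that Cre-negative littermates do not share. To produce bloody nodes independently, it would probably have to cause severe, sustained thrombocytopenia, which is unlikely and would appear in the fortnightly counts.

Given the supposed lifelong requirement, the Cre-positive mice should have higher grades, with red lymph nodes and blood in some lymphatics, probably clearest in the mesentery. Littermates should score at or near zero. Severity may vary and be milder than in embryos, because the vessels formed normally before the receptor was lost.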